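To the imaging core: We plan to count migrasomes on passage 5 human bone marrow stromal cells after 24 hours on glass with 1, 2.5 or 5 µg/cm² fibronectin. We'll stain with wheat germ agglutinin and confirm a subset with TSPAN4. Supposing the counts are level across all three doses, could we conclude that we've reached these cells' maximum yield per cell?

Reply: A general membrane stain can pick up unrelated vesicles, but your TSPAN4 check addresses that.

Our concern is that the design varies the amount of one input and never its kind. A plateau then shows only that more of that input doesn't help. If the product can arise by a different pathway, another input may do considerably better.

Fibronectin is the natural input for migrasomes left by crawling cells, but your cells also produce them without migrating, as their edges retract. Calling a flat series the maximum would understate their capacity and end your search too soon.

At 24 hours, these cells carry more migrasomes on poly-L-lysine than on fibronectin, laminins or collagen IV, probably owing to firmer attachment and retention. The evidence base is small, so measure the gain in your own cultures. Please replace the middle dose with poly-L-lysine at 5 µg/cm² and compare it with your top fibronectin dose. We'll capture each cell's complete perimeter, since networks can surround stationary cells. Send enough for over 50 cells per replicate from three independent experiments, and we'll check whether the medians rank the same way in each.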